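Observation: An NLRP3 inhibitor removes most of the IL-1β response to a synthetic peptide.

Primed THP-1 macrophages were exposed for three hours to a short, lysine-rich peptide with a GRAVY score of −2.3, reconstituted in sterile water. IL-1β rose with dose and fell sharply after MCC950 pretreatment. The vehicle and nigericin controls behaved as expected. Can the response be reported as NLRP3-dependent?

Yes. This reading becomes doubtful with hydrophobic peptides such as candidalysin, which can remain as microparticles in water. Those particles understate potency and can activate NLRP3 when engulfed, so such peptides should be dissolved in neat DMSO first, tested around 1 µM and below, and inspected for particles.

Your peptide is charged and strongly hydrophilic, so water is appropriate. Keep the stock and report inhibitor-based evidence of NLRP3 dependence. Laboratories disagree about the particle effect, so check for it directly if you later work with a hydrophobic peptide.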